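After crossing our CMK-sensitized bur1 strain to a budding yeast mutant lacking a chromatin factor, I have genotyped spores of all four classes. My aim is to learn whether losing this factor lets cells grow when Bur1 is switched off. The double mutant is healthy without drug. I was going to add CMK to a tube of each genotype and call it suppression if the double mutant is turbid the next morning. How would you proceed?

Score suppression with dilute spots on 10 µM CMK agar, where the sensitized single mutant can stay arrested for days. In broth, cells begin escaping a single dose within about a cell cycle, so morning turbidity could appear without any suppressor.

Normalize all four genotypes by density and make threefold dilutions that end in discrete colonies. Spot them on YPD with drug and with 0.1% DMSO, then photograph daily for two to three days at 30°C. Measure every genotype against its own solvent spots. Suppression is supported if the double mutant retains larger colonies or grows at higher dilutions than the sensitized single mutant. Both strains with normal BUR1 should be indifferent to CMK.

The deletion might simply keep drug out, so confirm that Rpb1 linker phosphorylation falls 15 minutes after log-phase cells receive 20 µM CMK. Longer liquid experiments may need repeat doses every 20–30 minutes for all genotypes. This pattern has not held uniformly across labs, so verify your single mutant's arrest and follow the blot through 90 minutes.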